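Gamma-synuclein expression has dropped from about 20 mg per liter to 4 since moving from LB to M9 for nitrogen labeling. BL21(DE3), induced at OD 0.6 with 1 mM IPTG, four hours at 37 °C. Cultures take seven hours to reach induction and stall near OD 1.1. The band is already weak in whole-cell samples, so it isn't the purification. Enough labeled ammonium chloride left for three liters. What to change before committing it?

The stall at OD 1.1 suggests the medium is limiting, so fix growth in unlabeled 50 mL cultures first.

My first suspect is missing trace metals, especially iron. Use a trace metal mix, 2 mM MgSO4, 0.1 mM CaCl2 and about 10 mg/L thiamine. Next is too little glucose or nitrogen, so supply 4 g/L glucose and 1 g/L ammonium chloride. Third is acidification or poor aeration, so start at pH 7.4 in baffled flasks no more than a fifth full. An overnight M9 starter should also shorten the lag.

To distinguish these, check a stalled culture's pH (below about 6 calls for more phosphate buffer), then split it and add metals, glucose or ammonium separately. If an uninduced culture grows well past 1.1, induction is causing the stall. Compare your current conditions with 0.5 mM IPTG at OD 0.8 overnight at 20 to 25 °C, loading equal ODs on the gel.

If expression stays weak, grow in LB to OD 0.7, pellet gently, wash in nitrogen-free M9 salts and resuspend in a quarter of the volume of M9. Allow an hour's recovery before inducing. This usually gives more protein per gram of label, with slightly lower incorporation.

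Commit one liter to the best condition, and check incorporation by intact mass before using the rest.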